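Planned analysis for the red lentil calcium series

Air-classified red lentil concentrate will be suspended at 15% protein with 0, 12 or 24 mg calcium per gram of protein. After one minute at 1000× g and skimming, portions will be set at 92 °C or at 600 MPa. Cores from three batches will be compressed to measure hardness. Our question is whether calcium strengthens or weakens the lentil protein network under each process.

We will not infer network weakening from hardness alone. Calcium can gel the suspension enough to retain air through centrifugation, and heat enlarges those bubbles while pressure shrinks them. For each treatment, we will therefore also photograph cross-sections and measure storage modulus at 1 rad/s within the linear range. Lower hardness with an unchanged modulus and larger voids will suggest defects. Declines in both measurements without visible voids will suggest a weaker network. Attribution to air will remain provisional, because photographs cannot exclude a contribution from coarse aggregation.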